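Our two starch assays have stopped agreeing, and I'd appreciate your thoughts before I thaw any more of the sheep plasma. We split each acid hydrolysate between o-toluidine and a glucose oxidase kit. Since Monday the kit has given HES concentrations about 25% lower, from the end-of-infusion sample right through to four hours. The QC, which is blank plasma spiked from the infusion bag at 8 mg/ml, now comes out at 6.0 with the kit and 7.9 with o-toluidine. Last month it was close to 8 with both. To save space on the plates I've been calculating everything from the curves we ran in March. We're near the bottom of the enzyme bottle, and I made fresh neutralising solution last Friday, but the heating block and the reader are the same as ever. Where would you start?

I'd start by running fresh standards on the same plate as the QC. The o-toluidine result shows that the QC and hydrolysis are sound, so the kit's response has dropped, and the March curve turns that into low concentrations.

The likeliest cause is Friday's neutraliser leaving the hydrolysate at the wrong pH, which affects the enzymes far more than o-toluidine. Ageing enzyme reagent comes next.

One plate will separate them without using any study plasma. Run glucose standards in water and in acid blanks treated with Friday's neutraliser, using both old and fresh enzyme if you have it. Check the pH of a neutralised QC too, aiming for about 7. If only the neutralised standards are low, remake the solution and titrate it against your acid. If both sets fall below March's response with the old enzyme, replace it. Reread after another 15 minutes, since rising colour means the reaction hasn't finished.

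Resume thawing once the QC is within about 5% of 8 mg/ml, and put hydrolysed HES standards on every plate. For this week's samples, use the o-toluidine results or reassay leftover hydrolysates after the fix. Don't simply scale up the kit values, because the loss may vary between tubes.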